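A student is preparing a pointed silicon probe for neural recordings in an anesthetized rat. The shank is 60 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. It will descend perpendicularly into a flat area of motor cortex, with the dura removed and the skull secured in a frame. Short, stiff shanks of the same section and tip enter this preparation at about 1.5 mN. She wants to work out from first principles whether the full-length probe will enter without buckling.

An insertion force trace arises because tissue pushes back on the advancing tip. Compression builds until either the surface punctures, producing an abrupt force drop, or the shank bows. The stiff test shanks give the puncture force F, so what remains is to find the load at which this probe bows.

1. Describe the bending. Under an axial load P, a small sideways deflection y obeys EIy'''' + Py'' = 0, where E is Young's modulus and I is the smallest second moment of area. A bowed solution first appears at P = π²EI/(KL)², where L is the unsupported length and K depends on the end supports.

2. Identify the supports. The holder prevents displacement and rotation at the base. On a curved, mobile, tough-sheathed ganglion or nerve, the tip can skate or the target can roll, which calls for K = 2. This probe meets flat, stabilized cortex squarely, so there is no slope to slide down and no loose target to roll. The usual pinned tip is appropriate.

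3. Solve for K. Zero displacement and slope at the base, with zero displacement and moment at the tip, give tan u = u, where u = L√(P/EI). The first positive root is 4.49, so K = π/4.49, or about 0.7.

4. Calculate the section property. The shank bends across its thin dimension, so I = wt³/12. A width of 60 µm and a thickness of 15 µm give 1.69 × 10⁻²⁰ m⁴.

5. Compare the loads. With E = 169 GPa and KL = 2.1 mm, the buckling load is about 6.4 mN, roughly four times the puncture force.

6. Check the thickness. Setting P = F gives a minimum of t = [12F(KL)²/(π²Ew)]^(1/3), or about 9.3 µm. The actual 15 µm leaves room for force scatter and fabrication tolerance. Because F was measured at the actual section, it needs no updating.

She can proceed with the probe as designed.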